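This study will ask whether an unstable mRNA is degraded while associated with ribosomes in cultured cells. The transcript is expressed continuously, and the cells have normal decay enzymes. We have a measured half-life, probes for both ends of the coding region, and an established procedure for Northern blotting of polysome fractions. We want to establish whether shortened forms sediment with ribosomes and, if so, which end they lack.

The primary condition will be a transcription shutoff of about one half-life, followed by ribosome arrest. With arrest alone, newly made full-length RNA would dominate the blot, and we could overlook real intermediates. A brief shutoff lets existing molecules enter decay without replacement, raising the share of fragments while leaving the nucleases and the transcript unaltered.

1. We will set the interval between drugs to the measured half-life. The surviving full-length fraction is approximately 2^(−t/half-life), so this interval sacrifices half, whereas four half-lives would leave only about 6%.
2. Cultures will receive 5 µg/mL actinomycin D and, after that interval, 100 µg/mL emetine without a medium change. Harvest will follow ten minutes later.
3. Parallel cultures will receive a shorter interval or emetine alone. These comparisons are needed because the evidence for enrichment is qualitative and largely limited to one reporter in fly cells.
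4. Cells will be lysed in hypotonic buffer containing 0.2% Triton X-100. Cleared extracts will be resolved on 15–40% sucrose gradients, and fractions hybridized separately with each probe.
5. We will select the condition with the highest ratio of fragments to full-length RNA that retains adequate signal.
6. We will compare absorbance profiles with and without actinomycin D to check that polysomes are undisturbed. We will also substitute harringtonine, at 2 µg/mL for five minutes, for emetine. Actively translated RNA should then move to lighter fractions.
7. If the transcript is a microRNA target, we will include a mutated-site control, which should yield far fewer fragments.

Provided the controls behave as expected, shortened polysomal species recognized only by the 3′ probe will count as evidence of 5′-to-3′ decay behind ribosomes. We will not infer decay rates or steady-state abundance from them. A negative result will be inconclusive if a long UTR limits resolution. We will not extend the design to stable mRNAs, for which it is untested and a prolonged shutoff could disturb translation.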